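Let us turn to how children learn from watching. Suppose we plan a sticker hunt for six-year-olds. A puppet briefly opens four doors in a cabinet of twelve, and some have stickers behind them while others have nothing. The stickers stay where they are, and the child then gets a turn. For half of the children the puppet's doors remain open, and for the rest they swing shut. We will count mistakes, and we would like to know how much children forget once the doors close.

You might want to subtract one group's average from the other's and call that forgetting. But imagine a child who goes to precisely the puppet's four doors, including the empty ones. You would mark those empty doors as mistakes, and yet she has remembered all four places.

Adults do this. In timed grid searches with a one-second demonstration, fixed rewards and a second task, hiding the demonstration leads about one in seven to copy the whole thing habitually. Few do it with the demonstration in view. That minority produces much of the added error, and averaging makes it appear to belong to everyone. We cannot assume the same of six-year-olds, so we build the hunt to find out.

First, let the puppet find no stickers, one, two, three and four, each equally often. Give both groups the same instructions and the same time.

Second, keep two tallies. How often does the child pass over a door shown to have a sticker? How often does she return to one shown to be empty?

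Third, and this matters most, classify each child. Take the rounds in which the puppet found at least one empty door. If she reproduces its entire selection in at least half of those rounds, count her as a habitual copier.

Fourth, compare the proportion of such children in the two groups.

Does that tell us why they copy? No. Perhaps closing the doors suggests a game of remembering what the puppet did. Perhaps keeping track of doors and contents together is too hard, and they settle for the doors. So you cannot remove these children and declare that whatever remains is the cost to memory.

If you find hardly any in either group, average each tally, and still withhold the word forgetting, because a child who tries to copy everything and slips can evade your count. If you find plenty in either group, report them on their own and include them in the total too.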